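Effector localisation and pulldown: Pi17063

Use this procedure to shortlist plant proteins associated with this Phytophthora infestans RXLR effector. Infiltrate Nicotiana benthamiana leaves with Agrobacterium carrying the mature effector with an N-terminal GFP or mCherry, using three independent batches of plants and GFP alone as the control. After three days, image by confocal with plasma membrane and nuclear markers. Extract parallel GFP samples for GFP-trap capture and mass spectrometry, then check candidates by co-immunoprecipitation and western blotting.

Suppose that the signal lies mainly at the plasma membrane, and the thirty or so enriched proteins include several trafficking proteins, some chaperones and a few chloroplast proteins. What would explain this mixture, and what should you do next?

A GFP-trap recovers direct partners, other members of their complexes, and proteins that meet the bait only after extraction. A mixed list is therefore compatible with a single main location in the living cell.

One concern is that the bulky N-terminal tag inactivates the effector, making both location and partners misleading. For that, it would have to disrupt folding or cover a targeting or binding surface. In RXLR effectors, activity generally resides in the C-terminal domain, while this tag replaces the signal peptide and is separated from that domain by the usually flexible RXLR region. Distinct membrane localisation, unlike the nuclear and cytoplasmic distribution of free GFP, also suggests that targeting survives. Serious interference is unlikely, although agreement between GFP and mCherry at the same end does not itself test it.

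A second concern is that soluble GFP imperfectly matches the background of a membrane-associated bait. This could readily account for several hits, but it affects their ranking without undermining the shortlist. Chaperones commonly bind overexpressed proteins, and abundant chloroplast proteins are released when leaves are ground. Without chloroplast fluorescence from the fusion, there is little reason to propose a second site of action.

The likeliest reading is a plasma membrane-associated effector that contacts one or a few host proteins, plausibly trafficking components, accompanied by indirect partners and ordinary background. The next step is to rank hits by enrichment over GFP and consistency across the three batches, giving priority to trafficking proteins. These should go into the planned co-immunoprecipitation, ideally reciprocally and beside an unrelated plasma membrane bait, with the western blot confirming an intact fusion. Confirmed partners can then be tested for direct binding and, by silencing, for a role in infection.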